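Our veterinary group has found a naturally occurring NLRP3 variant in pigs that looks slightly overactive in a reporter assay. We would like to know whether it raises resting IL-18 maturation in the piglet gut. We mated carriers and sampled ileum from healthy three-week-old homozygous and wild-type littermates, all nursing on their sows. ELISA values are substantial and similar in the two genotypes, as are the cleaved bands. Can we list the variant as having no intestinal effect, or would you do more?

Readings like yours combine IL-18 induced by the bacteria that colonize piglets from birth with whatever the variant contributes. The bacterial share can be large enough to make littermates indistinguishable, so hold off on that listing. In germ-free animals, the wild-type signal may almost disappear and expose continuing cleavage in the homozygotes.

Start with serum IL-18, which could strengthen the case for isolator work. Then have a gnotobiotic unit deliver carrier-cross litters by sterile caesarean section. Rear both genotypes germ-free, confirmed by culture and 16S PCR, and colonize siblings of both genotypes with normal pathogen-free flora. Match diet, age and sex. Those colonized groups are essential, since the variant might require microbial priming.

Snap-freeze flushed, full-thickness ileum and colon, assay all samples together, and normalize to weight. Require a stronger cleaved band on individual blots. For each segment, test the interaction, which is the homozygote-minus-wild-type difference without flora minus that difference with flora.

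This reasoning comes from sparse mouse evidence, so check that wild-type IL-18 drops sharply in your germ-free piglets.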